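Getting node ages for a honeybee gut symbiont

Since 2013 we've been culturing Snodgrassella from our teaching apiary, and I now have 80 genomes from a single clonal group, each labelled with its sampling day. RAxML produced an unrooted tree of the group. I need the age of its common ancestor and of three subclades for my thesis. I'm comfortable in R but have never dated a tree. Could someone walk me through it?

Best answer: Each genome carries the substitutions accumulated along its line of descent, and close relatives share most of that line. One old branch that happened to mutate a lot therefore raises the distances of a whole clade.

Root-to-tip regression mistakes this for many independent observations. That is why the familiar routes, TreeTime or rtt plus node.dating, can misroot a tree and squeeze or stretch its branches. **Let the dating model search for the root.** With a valid strict clock, you can expect diagnostic failures about 20-40% of the time after regression rooting, but only around 5% or less after joint fitting.

1. Look at the regression for temporal signal only. A tight line doesn't certify your root or clock.
2. Rescale with `tree$edge.length <- tree$edge.length * nsites`, where nsites is your alignment length.
3. Fit `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` from BactDating. Alternatives are treedater and LSD, provided root search stays on.
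4. Ask DiagnoDating for a posterior predictive check. This simulates substitutions along your dated tree and compares four branch-length summaries with the real ones: mean, variance, maximum and the internal proportion of the total. Adjust for false discovery rate.
5. Take posterior trees for residual testing, because one best tree makes residuals too narrow. You can approximate them from a point estimate by multiplying durations by the rate and doing a short BactDating run with a continuous strict clock and fixed clock and coalescent rates.
6. For counts l and durations d, compute `z <- qnorm(runif(length(l), ppois(l-1, rate*d), ppois(l, rate*d)))`. Apply an Anderson-Darling test against N(0,1) for each tree and quote the median p-value.
7. Treat p < 0.05 as failure. If regression supplied that root, redo the fit jointly and compare placements. Otherwise, investigate outlying branches, rate variation, recombination, population structure and weak signal.

Those percentages have only limited simulation support and say nothing about how wrong an age would be. Even a passing tree can have incorrect dates.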